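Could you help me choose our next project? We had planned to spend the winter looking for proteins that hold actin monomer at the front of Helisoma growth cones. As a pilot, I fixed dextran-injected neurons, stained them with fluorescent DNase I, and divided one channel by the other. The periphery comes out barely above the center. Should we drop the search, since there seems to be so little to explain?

Don't drop it yet. DNase I also labels pointed ends and mitochondria, so an organelle-rich center can mask peripheral enrichment. Extract living sister neurons for 3–5 minutes with 1% Triton X-100 in osmotically matched stabilizing buffer containing phalloidin and taxol. Wash, fix, then stain and image both groups identically. For each region, calculate f = mean extracted DNase I / mean fixed-first DNase I, subtracting background and ignoring dextran. If f is higher centrally, your gradient is probably steeper than it looks. If f is higher peripherally, even your small enrichment could be an artifact.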